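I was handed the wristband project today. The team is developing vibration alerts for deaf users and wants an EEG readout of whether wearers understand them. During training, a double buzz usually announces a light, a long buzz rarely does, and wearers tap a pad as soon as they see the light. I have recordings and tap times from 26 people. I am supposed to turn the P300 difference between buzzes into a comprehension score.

Someone could understand perfectly, rarely bother preparing, and fail my test. I therefore need two contrasts within wearers. I will calculate double-minus-long amplitude for trials with tap times matched to 5, 10 and 15 ms. I will also calculate fastest-third minus slowest-third amplitude among double buzzes. Should the first vanish while the second resembles the raw difference, I am probably measuring use of the alert, and comprehension needs its own quiz. Published findings conflict, and touch may behave differently, so I must test this on our recordings before naming the score.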